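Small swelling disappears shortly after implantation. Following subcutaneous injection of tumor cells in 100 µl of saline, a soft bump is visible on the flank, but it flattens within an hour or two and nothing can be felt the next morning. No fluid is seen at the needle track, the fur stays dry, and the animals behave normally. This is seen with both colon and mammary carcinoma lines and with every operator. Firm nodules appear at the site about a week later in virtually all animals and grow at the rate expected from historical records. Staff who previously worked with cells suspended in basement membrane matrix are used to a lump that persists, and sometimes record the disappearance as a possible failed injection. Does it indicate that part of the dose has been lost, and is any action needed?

No, the dose has not been lost, and the technique needs no change. The bump is the saline, which spreads through the loose subcutaneous tissue and is absorbed within hours, leaving the cells behind. A million cells occupy only a few microliters at most, so there is nothing to feel until they have multiplied and recruited stroma and blood vessels. Dry fur, near-universal take and growth matching historical records together show that the injections are working.

Basement membrane matrix behaves differently because it gels at body temperature and leaves a plug that lasts for days or longer. That early lump is mostly gel, so its persistence says little about the cells. There is no reason to add matrix to models that already take reliably, and doing so could shift their growth away from your historical data.

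The only action needed is to make the records consistent:

- Add a line to the procedure, such as: "A soft bleb forms on injection and normally disappears within a few hours. Nodules become palpable after about a week."
- Judge each injection when it is given. A bleb under the skin and a dry site after withdrawal count as success.
- Reserve the failure flag for visible leakage, a needle passing through the skin fold, or no bleb forming, which suggests delivery was too deep.
- Do not reinject or exclude an animal because the bump has flattened. Reinjection would double the dose and could seed a second tumor.
- Annotate earlier entries that were flagged for this reason alone, and check whether any of those animals were dropped from analysis or injected again.

A simple "bleb seen, site dry" checkbox on the implantation sheet gives staff something useful to record in place of the disappearance. They can then begin palpating around day 5 as usual, and call a failed take only if no nodule has appeared well beyond the normal window for that line.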